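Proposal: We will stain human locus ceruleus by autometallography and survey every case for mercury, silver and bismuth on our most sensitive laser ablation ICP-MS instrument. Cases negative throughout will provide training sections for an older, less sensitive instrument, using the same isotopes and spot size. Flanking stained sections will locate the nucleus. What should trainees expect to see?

Review: One might fear missing so small a nucleus, but the flanking sections take care of that.

Predicting one test's negatives from another's fails when the first recognises fewer forms, as when a peptide search misses RNA-linked peptides bearing an unlisted extra phosphate. That is probably why autometallography alone is a poor screen here: on limited evidence, half or more of unstained cases map positive, most often for silver.

Your selection, however, includes ablation of every case. Both instruments atomise the tissue and measure elements in any form, so no compound is visible only to the older one. Trainees should expect background-level maps for all three metals, and the sections can be used as proposed.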